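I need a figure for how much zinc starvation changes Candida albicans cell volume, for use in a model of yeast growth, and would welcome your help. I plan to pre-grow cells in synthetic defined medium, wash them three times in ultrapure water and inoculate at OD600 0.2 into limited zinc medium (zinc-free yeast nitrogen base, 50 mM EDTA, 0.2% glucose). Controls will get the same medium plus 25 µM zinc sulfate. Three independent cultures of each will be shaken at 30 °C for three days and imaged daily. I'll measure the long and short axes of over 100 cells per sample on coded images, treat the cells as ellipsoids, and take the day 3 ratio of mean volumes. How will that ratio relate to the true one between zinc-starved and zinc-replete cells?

Your ratio will describe the effect of adding 25 µM zinc to this particular medium, and it could differ substantially from the true starved-to-replete ratio. I would expect the starved cells to be larger, but I would not yet put the figure into a general model.

My first question is whether the chelator and low glucose could shape the response. Both groups share them, so a size difference can fairly be attributed to the added zinc. However, sharing a medium does not make the control a healthy, replete reference. At 50 mM, EDTA is in 2,000-fold excess over that zinc, leaving free zinc at very roughly picomolar levels or below, depending on pH. Candida scavenges zinc well, but the controls could still be limited, which would pull the ratio towards one. That much EDTA also binds iron, manganese and other metals.

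The low glucose can push the other way. If the controls grow well, they will exhaust 0.2% glucose long before day 3 and become small stationary cells, inflating the ratio relative to a growing reference. There is no reason to expect these biases to cancel.

Check the EDTA figure first, since limited zinc recipes commonly use about 1 mM. Then repeat the comparison in chelator-free zinc drop-out medium with 2% glucose, with and without zinc, measuring controls during exponential growth as well as on day 3. Agreement between the media would justify using one figure in your model.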